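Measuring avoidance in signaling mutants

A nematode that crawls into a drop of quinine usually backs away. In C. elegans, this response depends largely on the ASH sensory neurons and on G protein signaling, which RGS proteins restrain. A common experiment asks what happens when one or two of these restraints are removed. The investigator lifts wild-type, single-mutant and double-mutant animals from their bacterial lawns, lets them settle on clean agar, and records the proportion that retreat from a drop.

The length of the settling period can determine the direction of the answer. Soon after leaving food, rgs-2 and rgs-3 single mutants avoid strong quinine poorly. By roughly half an hour, they avoid it normally and overreact to dilute quinine. The double mutant reaches similar hypersensitivity at around 45 minutes and recovers its strong-dose response at around an hour. An identical wait therefore catches different genotypes at different stages.

One explanation is that too much signaling lowers synaptic output from ASH. Food deprivation dampens signaling until the remaining excess enhances avoidance, and losing two inhibitors would lengthen that process.

The sound design follows all genotypes for at least an hour. Set up independent groups for 10, 30, 45 and 60 minutes, offsetting transfers so that each can be scored promptly. Wild type belongs at every point, since normal animals also become less responsive without food. At each interval, present buffer, 1 mM quinine and 10 mM quinine. The weak stimulus leaves room to detect an increase, and the strong one exposes a loss. Deliver the drop in front of a forward-crawling animal and record whether it reverses within four seconds of touching it. Forty animals per condition, gathered across three days, is a minimum and resolves differences only to about 20 percentage points.

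Next, subtract the wild-type proportion from the mutant proportion for each dose and interval. Graph the differences over time and test for an interaction between genotype and time. Lengthen the experiment if a curve is still rising. Judge insensitivity, suppression and additivity from entire curves, then choose routine intervals and recheck them with new animals. Always state dose and time alongside a phenotype.

These intervals are starting points drawn from one repellent and one gene pair, and the explanation for the delay remains untested. Mutants lacking the kinase EGL-4, for example, follow another schedule.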